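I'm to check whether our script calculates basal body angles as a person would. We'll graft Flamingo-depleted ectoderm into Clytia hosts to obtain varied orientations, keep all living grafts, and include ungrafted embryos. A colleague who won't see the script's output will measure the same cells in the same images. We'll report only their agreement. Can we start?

Observer bias is the standard objection, but my colleague is blinded. I do notice that grafts are set beside no grafts, which lets the effects of insertion masquerade as those of the thing inserted. In Streptomyces, a yield gain attributed to an extra gene cluster can also come from just relocating the original. In Clytia, a poorly integrated, protruding rosette can form an aboral pole and turn distant cells without knockdown. Anyone attributing reversal to Flamingo must therefore score integration in three dimensions first.

Some of our grafts may well do this. But I'm attributing nothing to Flamingo. Whatever turned a cell, script and colleague see the same image and ought to return the same angle. We can start as planned, keeping every living graft and comparing the paired angles from apical centroid to basal body.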